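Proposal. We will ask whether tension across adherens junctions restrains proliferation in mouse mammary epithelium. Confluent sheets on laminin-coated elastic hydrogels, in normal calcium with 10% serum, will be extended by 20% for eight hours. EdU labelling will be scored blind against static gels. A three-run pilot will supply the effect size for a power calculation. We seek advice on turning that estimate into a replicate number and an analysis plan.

Review. The calculation assumes that your pilot measures the effect of interest, yet the manipulation disturbs a second regulator of the same outcome. Where two influences compete, their difference can be tiny although each is large. Replication only estimates that difference more precisely.

Extending the gel loads laminin contacts as well as junctions. In squamous carcinoma sheets, stretch can activate focal adhesion kinase (FAK) despite a near absence of visible focal adhesions, probably supplying enough growth drive to hide junctional inhibition. If mammary cells behave similarly, your pilot would demand an enormous sample or persuade you to quit. That remains a suspicion, since findings conflict across laboratories and junctional load promotes division in some epithelia.

Redesign the pilot to measure the stretch effect under FAK inhibition. Use four groups, each with paired static and stretched gels: vehicle, inhibitor, inhibitor plus control knockdown, and inhibitor plus α-catenin knockdown. Keep PF-573228 present from two hours before extension to the end, titrating from 10 µM. Stain spare gels to learn whether phospho-FAK rises and whether the drug stops it.

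Allow at least four independent runs, and analyse the log of the stretched-to-static EdU ratio within each. If the inhibitor uncovers a decrease, power the full study on the contrast between the two inhibited knockdown groups.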